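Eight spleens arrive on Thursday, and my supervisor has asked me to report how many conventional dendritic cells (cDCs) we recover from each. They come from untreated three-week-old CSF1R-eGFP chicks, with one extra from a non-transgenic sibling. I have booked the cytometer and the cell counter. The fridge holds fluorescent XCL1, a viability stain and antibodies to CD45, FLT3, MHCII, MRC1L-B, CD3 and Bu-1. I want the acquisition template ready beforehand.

Most people would begin by drawing a box around the green cells, since chicken cDCs express CSF1R. That would cost me about one cDC in five. The transgene does not follow the protein faithfully, and the cDCs it leaves dark or faint have no less CSF1R on their surface. A box around only the brightest cells would be worse still, because macrophages outshine even the green cDCs.

So I will record eGFP without thresholding on it. My first gates will be loose leukocyte scatter, singlets, viability-stain-negative cells and CD45-positive cells, in that order. I cannot skip viability, as dead cells pick up XCL1 and would look as though they had XCR1.

Everything that passes goes onto one plot of FLT3 against XCL1. The FLT3-high XCR1-positive group there is my total. I need a tube with everything except XCL1 to position the XCR1 line, and I will run the FLT3 line along the underside of the separate bright group. Accepting every FLT3-positive event would add macrophage-like cells and a mixed eGFP-negative population.

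For the report, I will take that group's events as a fraction of live singlet events and multiply by the viable cells recovered in the same suspension.

The green channel comes last. With the sibling defining background, I will note what share of each chick's cDCs is negative or low, without subtracting them. One in five is only a rough guide from sparse evidence, so my own measurements take precedence. If I find none, I should suspect that an eGFP gate or threshold has carried over from another template.

Before sending the numbers, I will confirm that practically all FLT3-high cells bind XCL1, and that green and non-green cDCs alike are high for MHCII and negative for MRC1L-B, CD3 and Bu-1.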